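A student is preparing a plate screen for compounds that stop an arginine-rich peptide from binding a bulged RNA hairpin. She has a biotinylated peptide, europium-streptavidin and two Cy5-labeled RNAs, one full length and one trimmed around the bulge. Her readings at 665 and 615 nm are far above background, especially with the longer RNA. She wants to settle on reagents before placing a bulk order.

**1. Do these readings justify the order?**

No. A screen needs a signal that falls when the binding site is blocked. With Tat and TAR, streptavidin detection on either partner can be bright but largely nonspecific, hiding inhibitors. Longer RNA can also add signal that survives removal of the bulge. That evidence covers one pair in one buffer, so she must test her own pair and keep streptavidin only if it passes.

**2. How should she choose her reagents?**

She should try an N-terminally FLAG-tagged peptide comprising the motif and a few native flanking residues, europium anti-FLAG and the short 5′-Cy5 hairpin. She also needs bulge-deleted RNA and arginine-substituted peptide, each labeled and unlabeled, plus unlabeled wild-type partners.

For each well, she calculates R = emission at 665 nm / emission at 615 nm. Either labeled mutant should bring R toward the no-peptide background, although mutant RNA may retain some signal. Unlabeled wild-type partners should compete, with a tenfold excess removing over half the signal, while unlabeled mutants should not. Failure calls for another tag or RNA length. A dim format that passes is the one to buy.

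**3. How does that format become a screen?**

She cross-titrates the partners around 50 nM each, then titrates antibody separately around 2.5 nM, because excess lowers the signal. Partners and compounds incubate for 30 minutes before antibody addition, and she reads 30 minutes later.

Using uninhibited and competitor-treated wells, she calculates Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂|, aiming above 0.5. No-peptide wells cannot demonstrate displacement.

Hits then need a gel shift and cellular tests of target-dependent activity, target-independent activity and viability. Few will survive, and any that are far more potent in cells may act on another target.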